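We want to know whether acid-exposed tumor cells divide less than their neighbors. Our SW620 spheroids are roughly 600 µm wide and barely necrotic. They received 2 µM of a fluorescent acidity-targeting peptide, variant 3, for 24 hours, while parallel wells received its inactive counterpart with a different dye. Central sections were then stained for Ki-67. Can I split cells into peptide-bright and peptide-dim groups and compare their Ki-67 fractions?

A quick split would count well-fed rim cells as acid-exposed, which could hide any drop in proliferation. The outer 50 µm picks up moderate amounts of your probe, pHLIP, nonspecifically. Discarding the center as unreachable would be worse, because it should be by far the brightest region. Over 24 hours, acid-dependent retention apparently wins out over restricted penetration.

Define your groups before opening the Ki-67 channel. Subtract background and profile probe P and control K against depth d in 20 µm steps. Locate the valley between rim and core, usually near 50-100 µm. Since your dyes differ, a reasonable adjustment is S(d) = P(d) − K(d) × P(rim)/K(rim). Classify cells as acid-exposed where the probe rises past the valley without a matching control rise. Then score Ki-67 separately in core, valley, and rim for each spheroid.

Verify that your control leaves the core unlabeled, as this layout has been described in only one line. Core cells also have less oxygen and nutrients, so a difference would not prove that acid caused it.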